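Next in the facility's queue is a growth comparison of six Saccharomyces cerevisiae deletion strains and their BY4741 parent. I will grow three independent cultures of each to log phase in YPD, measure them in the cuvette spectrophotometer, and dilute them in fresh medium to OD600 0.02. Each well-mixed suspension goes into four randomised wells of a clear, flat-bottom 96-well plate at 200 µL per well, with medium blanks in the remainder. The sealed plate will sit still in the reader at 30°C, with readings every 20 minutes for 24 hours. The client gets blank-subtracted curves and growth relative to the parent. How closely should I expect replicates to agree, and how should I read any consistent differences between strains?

Each well starts with roughly 60,000 cells, so chance variation in the inoculum is negligible beside a few percent of pipetting error. Even a 10% dilution error shifts a curve by only about 12 minutes at a 90-minute doubling time, and leaves its exponential slope alone. A deletion that changes cell size could alter OD per cell, but that too should mostly cancel from the slope.

Without shaking, yeast sinking at around a micrometre per second will cross the 6 mm of medium within about two hours, before the signal is much above the blank. That could be troublesome if they gathered in a pellet, but a well-mixed suspension on a flat bottom should form an even lawn, and BY4741 barely flocculates. The cells initially cover only a few percent of the floor, leaving four or five doublings before they pile up. Limited oxygen should matter little over that stretch, since they are fermenting in rich medium.

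I am less sure of the late curve. Glucose takes hours to diffuse down the well, so a thick lawn could outrun its supply. Fermenting all 4 mg would also yield about a millilitre of carbon dioxide, several times the headspace, risking bubbles or a lifted seal. Most of that gas comes in the last couple of doublings, after the useful rate information is in. Evaporation should be small under the seal, and randomisation keeps edge effects from tracking strain.

I will run the plate as planned and calculate relative growth from the early exponential slopes. My rough expectation is agreement within 5% among wells and 5–10% among cultures, with more scatter at the plateau. The four wells average to one value, giving three replicates per strain. A rate difference of about 10% or more that recurs in all three can go to the client as a real strain difference in static YPD, while smaller gaps, or differences only in final OD, remain suggestive.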